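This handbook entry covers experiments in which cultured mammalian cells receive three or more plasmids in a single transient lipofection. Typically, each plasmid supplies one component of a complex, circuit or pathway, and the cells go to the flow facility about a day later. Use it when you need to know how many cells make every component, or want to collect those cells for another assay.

Most people first put GFP on one plasmid and collect green cells. However, despite taking up thousands of copies, only about half of expressing cells may detectably express all of three plasmids, and a third all of four. Green cells therefore include many incomplete ones.

1. Give each plasmid a distinguishable reporter, because each needs its own evidence of expression. Avoid channels where your product fluoresces, and combine genes onto fewer plasmids if colors are scarce.
2. Transfect each plasmid separately so that you can correct spectral overlap.
3. Set each threshold using a mix lacking only that plasmid, which reveals the background from the others.
4. Gate live singlets above every threshold. Record any-positive and all-positive fractions separately, since only the latter counts complete cells.
5. Pilot fixed total DNA and full doses of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Extra DNA tends to harm cells without improving co-expression.
6. Scale from your own all-positive fraction, because the rough shares above rest on one cell line and reagent.
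7. Reanalyze sorted cells to confirm purity. Plasmid qPCR only shows that DNA is present.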